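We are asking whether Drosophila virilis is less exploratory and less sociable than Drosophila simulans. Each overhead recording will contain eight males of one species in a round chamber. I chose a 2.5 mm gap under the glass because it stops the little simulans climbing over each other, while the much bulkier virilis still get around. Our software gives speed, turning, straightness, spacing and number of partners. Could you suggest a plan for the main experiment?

The detail that matters is that the bulkier species gets the same gap as the small one. A ceiling can alter paths and encounters well before it prevents walking, and it may alter them more in virilis. Identical chambers could therefore manufacture part of your species difference.

1. Give up the tight gap. For ordinary melanogaster, 3 mm is the working choice, but the evidence is narrow and does not cover your species. Pilot both at two heights, perhaps 3 and 4 mm, with several independent groups per combination. Watch for parallax in the taller chamber.

2. Use eight flies every time, since extra encounters increase turning. Light the chambers evenly with visible light, because dim red light can fragment walking and reduce interactions.

3. Reduce each recording to one average per metric. Label swaps among males of one species usually change such averages little, so preventing overlaps is a poor reason to sacrifice headroom. Verify this on a few manually corrected recordings. Mixed chambers or questions about individuals would need correction throughout.

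4. Find where the occupancy peak beside the wall ends, and calculate metrics on each side of that line. Whole-chamber values can conceal changes in the centre.

5. For each species and metric, calculate d = (mean at lower height − mean at greater height) / the larger of the two standard deviations.

6. Regress virilis d on simulans d across metrics, once for locomotion and once for social behaviour. A slope far from one suggests unequal sensitivity.

7. Inspect d itself, especially for straightness and central movement, because both species could be distorted equally. A magnitude near 0.2 is small and one near 0.8 is large.

If height matters, favour the taller chamber and check it against a further height before attributing the remaining difference to species.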